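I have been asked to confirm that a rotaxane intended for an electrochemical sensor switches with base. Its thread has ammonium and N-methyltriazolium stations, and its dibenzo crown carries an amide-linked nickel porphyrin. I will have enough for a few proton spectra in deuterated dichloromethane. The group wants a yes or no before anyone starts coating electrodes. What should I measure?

Most people would add base and look for the N-methyl singlet to move upfield. That works for plain dibenzo crowns. With an amide-linked zinc tetraphenylporphyrin on the crown, however, a working shuttle moves its methyl downfield by around half a ppm. The reversal is established only for that zinc crown, and mine contains nickel, so I cannot assume either direction. Insisting on an upfield move could make me reject a good compound.

I need signals governed mainly by charge and hydrogen bonding to the crown. Three of them keep their usual behaviour in the zinc system, though nobody has matched that reading against a separate measurement of where the ring sits. I will use them as follows.

1. I will record the protonated sample and assign the triazolium C–H, the CH₂ next to the triazolium, and the CH₂ groups on either side of the ammonium. I will mark the methyl too.
2. I will deprotonate and record again. I am looking for the C–H to go downfield by about 1.5 ppm, its neighbouring CH₂ downfield by about 0.7 ppm, and the ammonium CH₂ groups upfield by about 1.2 ppm.
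3. I will reprotonate and take a third spectrum, in which all three should be roughly back where they began.
4. Only then will I consider the methyl. If the three show reversible shuttling and base sends the methyl upfield, the ordinary rule holds for this crown. If base sends it downfield, this crown shows the reversal as well. That would not tell me why, so I would make no claim that the molecule folds.

If the three signals disagree or fail to return, I will report switching as unconfirmed and hold the electrode work. If they agree and return, my answer will be yes, whichever way the methyl goes.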